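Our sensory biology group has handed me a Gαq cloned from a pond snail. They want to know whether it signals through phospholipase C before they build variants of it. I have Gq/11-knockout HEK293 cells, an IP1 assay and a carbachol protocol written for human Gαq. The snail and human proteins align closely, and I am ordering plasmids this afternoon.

A good alignment does not tell me that this protein will fold in human cells or couple to their receptors. Nematode Gαq can be undetectable here unless it gets both the chaperone RIC-8A and additional M3. If the snail protein is similar, trying one helper and then the other would give me two misleading negatives. I will order both and use them together immediately.

My starting mix for 2.8 million cells is 3 µg snail Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, delivered with 24 µg polyethylenimine.

I am extrapolating from sparse worm evidence on which labs do not all agree, so my pilot must decide. It will also omit each helper and both, and every mix gets a twin without Gαq. Human Gαq will only confirm that the assay runs.

After two days, I will titrate carbachol to 100 µM in LiCl buffer and subtract basal IP1. I will believe a rising curve that exceeds its twin in three transfections. If none appears, expression and localization come next.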